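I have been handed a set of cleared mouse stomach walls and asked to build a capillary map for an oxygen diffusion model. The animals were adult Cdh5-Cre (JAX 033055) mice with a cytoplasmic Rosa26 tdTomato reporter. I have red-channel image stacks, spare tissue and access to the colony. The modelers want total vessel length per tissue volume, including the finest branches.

A Cre reporter records past promoter activity, however brief. That probably explains why this driver labels nearly all nodose and dorsal root neurons, though it spares sympathetic stellate neurons. Both sensory populations supply the stomach, so my finest branches could be axons. The evidence covers just one allele, so I will count reporter-positive neurons in NeuN-stained ganglia from several untreated adults. I will also stain the spare stomachs for CD31 and trace only positive tubes. Tie2-Cre spares dorsal root neurons and offers a comparison, once I have checked its nodose ganglia.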